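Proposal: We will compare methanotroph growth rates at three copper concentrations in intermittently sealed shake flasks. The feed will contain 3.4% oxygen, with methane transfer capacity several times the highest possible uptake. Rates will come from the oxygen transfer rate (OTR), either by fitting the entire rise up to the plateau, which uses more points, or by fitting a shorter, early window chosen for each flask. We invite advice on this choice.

Review: Readers may fear that poorly soluble methane will run short, but the stated capacity answers that.

My concern is that the other gas is held in an amount that the culture can noticeably deplete. Any process driven by a concentration difference loses force when it runs down its upstream side, and so may leave its unrestricted course well before it levels out.

Here headspace oxygen will fall within each closure and over successive cycles, which probably contributes to a rounded approach. A fit to the entire rise would include that stretch and give low rates. The bias need not be equal across treatments, so it could distort the apparent effect of copper.

Please use the shorter window. With this feed, expect OTR to curve into its plateau over several hours, without the corner seen in air. Define each window as the interval in which ln(OTR) is linear in time, and trim it if the last residuals trend downward. If too few points remain, reduce the fill, for example to 5 mL in a 250 mL flask, to postpone the shoulder.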